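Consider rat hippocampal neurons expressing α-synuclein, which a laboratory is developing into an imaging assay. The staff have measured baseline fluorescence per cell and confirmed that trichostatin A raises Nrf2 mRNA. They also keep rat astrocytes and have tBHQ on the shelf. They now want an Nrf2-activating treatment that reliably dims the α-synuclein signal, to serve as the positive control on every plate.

Take this unproven working model: change in α-synuclein = stress-driven gain − Nrf2-driven loss.

Target induction tracks only the loss, so tBHQ could activate Nrf2 yet achieve nothing overall. Holding activation equal leaves stress as the difference between compounds.

It follows that you should titrate activators for 8 hours, match doses by astrocyte Srxn1, and choose an effective one that neither induces Jun in pure neurons nor kills them within 48 hours. In mouse cortical neurons, this favours nanomolar CDDO-TFEA, which lowers α-synuclein after de-repression. Verify both points in rat hippocampal cells.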